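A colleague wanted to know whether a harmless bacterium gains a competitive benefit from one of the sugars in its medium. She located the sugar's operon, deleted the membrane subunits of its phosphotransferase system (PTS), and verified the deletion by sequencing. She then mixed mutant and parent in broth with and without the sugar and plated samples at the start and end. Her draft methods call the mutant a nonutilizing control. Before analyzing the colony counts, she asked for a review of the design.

Competition counts reveal a sugar's full value only if one competitor has really stopped using it. Sequencing cannot establish that. Other PTS transporters may carry the same sugar to the enzymes she left intact, concealing most or all of the benefit.

She should first incubate washed mutant cells with the sugar as sole carbon source, including parent and no-carbon controls. Three days is appropriate, since slow growth may take two to emerge. She should also calculate R, the area under the broth growth curve with sugar divided by that without. How often bypass occurs is poorly established, and her counts remain usable if the mutant fails to grow and R is within replicate variation of one.

If use persists, I recommend deleting the earliest pathway-specific enzyme with no likely substitute. That would also have been the safer first choice. She should repeat both tests, check glucose growth and complementation, and rerun the competition. An R below one signals inhibition, possibly from trapped sugar phosphate. Unless a lower concentration removes it, her result will combine sensitivity with lost nutrition.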